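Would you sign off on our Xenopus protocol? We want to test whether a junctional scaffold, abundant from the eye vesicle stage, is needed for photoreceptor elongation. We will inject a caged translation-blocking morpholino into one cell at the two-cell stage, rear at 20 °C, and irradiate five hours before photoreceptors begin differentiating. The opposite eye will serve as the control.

You are leaving a short gap between closing off a source and needing the reservoir to be empty. How fast any such pool drains depends on its turnover, which the block does nothing to speed up. Your scaffold is already abundant, so both eyes could begin elongation with enough of it, and their similarity would be misread as showing that it has no role.

I would hold off for a timing pilot. Caged morpholinos against zebrafish photoreceptor polarity proteins need close to a day, probably because old protein persists. There, one irradiates at about 30 hours post fertilization for differentiation at 52, and even 42 is too late. Frogs may differ, so test leads of about 10, 22 and 34 hours, staining both eyes for the scaffold as differentiation begins. Use the shortest lead that depletes it on the injected side and preserves retinal layering.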